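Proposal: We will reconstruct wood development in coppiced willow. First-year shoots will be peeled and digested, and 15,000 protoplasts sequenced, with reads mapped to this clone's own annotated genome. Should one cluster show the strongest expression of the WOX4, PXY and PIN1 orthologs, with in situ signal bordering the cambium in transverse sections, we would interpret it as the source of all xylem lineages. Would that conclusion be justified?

Review: Poor read mapping is the obvious concern outside model species, but having the clone's genome answers it. My reservation is that identity rests on markers imported from other plants. Their exclusivity depends on which cells were present when they were tested. In early chick retina, a classic ganglion cell marker also labels other young neurons, and position cannot separate them because some migrate to the same surface.

Willow, like its relative poplar, has rays crossing the young xylem. Poplar rays express all three genes, and can rank highest once peeling has removed most initials. If willow behaves likewise, the authors would call rays progenitors and progenitors rays.

The proposed source may thus be a ray endpoint, falsely confirmed by hybridization. This is only a suspicion in willow, and results elsewhere are mixed, but it should be resolved before direction is assigned. I ask for whole transcriptomes of microdissected willow rays, vessels and fibers, three replicates each, with clusters identified where correlation and shared upregulated genes concur. If dissection is impossible, the authors should examine the cluster for photosynthesis genes and see whether its signal follows rays in tangential sections. If both hold, they should label it putative ray parenchyma, with development running toward it. If the evidence is ambiguous, they should omit the arrows.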